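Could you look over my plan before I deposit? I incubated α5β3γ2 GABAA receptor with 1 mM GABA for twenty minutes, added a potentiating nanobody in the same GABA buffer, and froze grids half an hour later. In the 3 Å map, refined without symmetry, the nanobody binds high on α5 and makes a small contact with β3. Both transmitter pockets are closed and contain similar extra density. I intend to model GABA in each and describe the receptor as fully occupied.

The usual practice is to build agonist into every site at saturation, which can mislead when a potentiator arrives first and closes the contacted subunit's pocket while it is still empty. Your receptor, however, spent twenty minutes in GABA before meeting the nanobody, and GABA remained present throughout. Both pockets could fill beforehand, so the β3 contact gives no reason to suspect exclusion, and your density agrees. Go ahead and build both molecules, check their fit as you normally would, and deposit the structure as fully occupied.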